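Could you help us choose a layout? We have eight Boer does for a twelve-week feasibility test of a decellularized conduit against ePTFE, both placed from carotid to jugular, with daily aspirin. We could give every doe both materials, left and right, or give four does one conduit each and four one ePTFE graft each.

Pairing is efficient, but here the control occupies the only comparable backup for the vessel under test. If treatment and control can cause the same obstruction, nothing healthy remains to compensate.

ePTFE provokes venous stenosis just as engineered grafts do. Both jugulars can therefore narrow within about a month, producing brain edema that requires euthanasia. Dropping those does would then inflate patency for both materials. Not every lab sees this, so look for it in yours.

Take the single-graft layout as a precaution, with the other jugular left alone. Randomize two left and two right per material, and add animals if you later want to compare patency. Image both veins every week, treating bilateral narrowing first as a danger to the brain that needs prompt veterinary attention. Head swelling, dullness, head pressing or ataxia is an emergency. Report patency across all implants.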